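A procedure applied equally to unlike subjects favours those it already fits. Artificial membranes, for example, are formed across an oiled hole. Pure lipid seals whether or not the pretreatment contains silicone oil, but a lipid-polymer blend can leak when it does, possibly because residual oil disturbs the seal.

Similarly, newborn mouse pituitary cells form far more organoids than adult cells in a pared-down medium, yet the rich medium developed for adults conceals this advantage. The young cells may already make several of the additives. The mechanisms differ, but in neither case would replication expose the handicap.

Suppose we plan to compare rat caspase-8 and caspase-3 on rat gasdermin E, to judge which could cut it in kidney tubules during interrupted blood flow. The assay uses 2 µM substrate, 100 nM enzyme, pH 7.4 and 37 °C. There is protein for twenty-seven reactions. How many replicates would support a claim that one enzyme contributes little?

The buffer is inherited, like the oil and the adult medium, whereas cells without a blood supply acidify. Spending everything at pH 7.4 could put narrow error bars around an underestimate and exclude a real pathway.

Caspase-8 is the likelier victim. It cuts gasdermin E weakly under standard conditions but markedly better at pH 6.5, using the same Asp270 site as caspase-3, which it seems to bypass in acidified melanoma cells. This unexplained effect has limited support, and remains a suspicion for rat kidney.

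Divide the reactions into three independent runs of nine. In each, test caspase-8, caspase-3 and no enzyme at pH 7.4, 7.0 and 6.5, sampling at 0, 30 and 120 minutes. Compare enzymes within each pH without pooling, and call one poor only if it stays weak across the range measured in the tubule cells.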